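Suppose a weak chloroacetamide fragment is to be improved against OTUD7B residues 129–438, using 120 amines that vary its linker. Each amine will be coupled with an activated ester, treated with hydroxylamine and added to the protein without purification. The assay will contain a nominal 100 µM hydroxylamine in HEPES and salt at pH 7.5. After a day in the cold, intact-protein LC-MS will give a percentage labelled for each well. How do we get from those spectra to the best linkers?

Start with how the number arises. For a protein that reacts once, percentage labelling is 100 × A/(U + A), where A is the adduct intensity and U is the unmodified protein intensity. The ratio is useful only while U + A stands well above the noise.

Both intensities depend on everything in the well, including the hydroxylamine added to quench spare ester. This OTUD7B construct loses its MS signal with quenched chloroacetamide libraries, although its relative OTUD7A does not. That knowledge comes from running screens rather than from a controlled comparison. It follows that the planned workup takes away the peaks we need, and that the quench has to be chosen for each protein.

The quench may destabilise the protein or may hamper its detection. Either explanation leads to the same procedure, which is to leave it out.

1. Combine 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing 2 equivalents of N-(chloroacetoxy)succinimide and 3 equivalents of diisopropylethylamine. This gives nominally 5 mM product.
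2. Prepare DMSO-only and reagent-only wells, and include the parent fragment.
3. Check conversion by LC-MS after 1 hour.
4. Incubate 50 µM library with 0.5 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl for 24 hours at 4 °C, then record intact masses.

Now follow the ester. Two equivalents went in and the coupling needs only one, so the remainder can acylate protein amines and may inflate apparent labelling. The reagent-only wells show what the reagents do by themselves. The same chemistry is the reason to reject compounds that label more than once, and to avoid comparing these percentages with those from a quenched screen.

Run all 120 linkers unquenched, select those that label once and exceed the parent on OTUD7B, and confirm that set as purified compounds.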